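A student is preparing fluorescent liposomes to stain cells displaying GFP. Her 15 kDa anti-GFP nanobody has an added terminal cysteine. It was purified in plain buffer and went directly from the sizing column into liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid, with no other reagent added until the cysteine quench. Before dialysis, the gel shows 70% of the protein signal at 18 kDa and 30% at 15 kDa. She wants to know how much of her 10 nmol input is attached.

Each thiol that reacts adds one lipid, so a protein of mass P carrying n lipids of mass L appears near M = P + nL. Rearranging gives n = (M − P)/L.

The available thiols limit n. When a nanobody receives a strong TCEP treatment, its buried disulfide can open, raising that limit from one to three and permitting a product near 24 kDa. This protein met no reducing agent before coupling. Its disulfide therefore stays closed, leaving only the terminal cysteine to react. Accordingly, n = (18 − 15)/3 = 1, and the usual two-band analysis applies.

Stain intensity is roughly proportional to the amount of protein in a band. Because nothing has yet been dialyzed away, the two bands together represent the input. The attached fraction is thus conjugated/(conjugated + free) = 70/(70 + 30) = 0.70, and multiplying by 10 nmol gives about 7 nmol. This assumes similar staining of both forms and an unsaturated image. She can remove the free protein and continue to her normal binding controls.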